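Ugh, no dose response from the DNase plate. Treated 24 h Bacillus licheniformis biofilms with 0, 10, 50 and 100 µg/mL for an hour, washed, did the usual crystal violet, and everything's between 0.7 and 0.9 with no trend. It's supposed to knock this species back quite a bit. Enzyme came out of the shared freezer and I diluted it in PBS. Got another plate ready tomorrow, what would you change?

My best bet is the PBS. DNase I needs magnesium and calcium, and ordinary PBS supplies neither. Tomorrow, dilute it in 10 mM Tris, pH 7.5, with 2.5 mM MgCl2 and 0.5 mM CaCl2, and treat at 37 °C. Keep the same doses and the one hour exposure, with that buffer alone as your zero.

These are the causes I'd consider, in order:

1. The enzyme lacked its cofactors. Check before using the plate by incubating about 0.5 µg of plasmid or genomic DNA for 15 minutes at 37 °C with 10 µg/mL enzyme in PBS, enzyme in the new buffer, and buffer alone, then running a gel. Digestion that is much better in the new buffer points to the PBS.

2. The shared stock has lost activity. If the DNA survives in both buffers, use a fresh vial. Mix gently without vortexing, dilute just before use, and freeze single-use aliquots.

3. The biofilm is resistant under your conditions. Protein and polysaccharide can shield the DNA or hold the film together without it, especially as it ages. If the enzyme passes the gel test, include some wells treated for three to four hours. On the following run, try 6 to 12 hour films and add DNase at inoculation, which often has a larger effect.

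4. Handling is masking a modest effect. B. licheniformis can form a pellicle and a ring at the air interface, so use a treatment volume larger than the culture volume to cover everything that will be stained. Wash gently, use at least six wells per condition, and subtract stained medium-only blanks. If you elute with ethanol and the drained wells stay purple, give them all an hour in the same volume of 10% acetic acid and compare those readings too, in case the untreated films held back more dye and hid a drop.

This species is particularly sensitive to its own secreted nuclease, NucB, which disperses it at lower concentrations than bovine DNase I. A smaller effect from your enzyme could therefore be real, and NucB is the one to try if demonstrably active DNase I still does nothing.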